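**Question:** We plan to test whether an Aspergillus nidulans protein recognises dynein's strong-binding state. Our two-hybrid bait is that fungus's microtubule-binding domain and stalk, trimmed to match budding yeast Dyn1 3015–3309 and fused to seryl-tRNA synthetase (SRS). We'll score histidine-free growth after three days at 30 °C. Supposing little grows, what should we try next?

**Best answer:** Your bait joins a scaffold through helices that control its shape. Wherever sliding helices work a switch, the cutting points can fix its position, and a partner of the other position may go unnoticed.

In budding yeast, your boundaries give the weak stalk alignment, called 89:82, which can miss a two-hybrid interaction. That's only a suspicion for Aspergillus, but empty plates could make you drop a real partner.

Rebuild the bait before changing the selection. The strong-binding yeast design takes just the globular domain, Dyn1 3097–3220, and joins it directly to SRS's own coiled coil, without flexible linkers. It binds microtubules roughly nine times more tightly. Make the equivalent graft from a sequence alignment, purify both fusions, and measure their microtubule affinities. If the yeast behaviour carries over, the graft should be clearly tighter, and you should repeat the two-hybrid test with it.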